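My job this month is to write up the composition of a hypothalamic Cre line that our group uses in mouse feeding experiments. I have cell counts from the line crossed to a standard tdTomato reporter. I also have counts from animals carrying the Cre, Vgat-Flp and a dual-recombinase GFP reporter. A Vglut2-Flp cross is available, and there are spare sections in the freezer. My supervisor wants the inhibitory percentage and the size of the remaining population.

My first impulse is to divide green by red and subtract for the rest. Both operations require the green cells to belong to the population counted in red. These are different mice with different reporters, so that is untested. Any outside cells would raise my percentage and lower my remainder, however well the animals agree.

First, I will count the parent, the Vgat intersection and the Vglut2 intersection with matched ages, anatomical boundaries and imaging. One intersection being smaller than the parent does not show that it fits inside.

Second, I will add the intersection counts. An excess beyond counting error means overlap, outside cells or both. Agreement would not settle things, since missed cells can cancel extra ones.

Third, I will probe both intersections for Vgat RNA, measuring purity in one and overlap in the other. Some hypothalamic neurons express both transporters, so overlap is plausible. If the total still exceeds the parent after allowing for it, I will suspect outside labelling. Multiplying by purity will not rescue the ratio, because a truly inhibitory cell can still lie outside the red population.

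Fourth, I will compare cell positions, projections and brightness across genotypes, and inspect animals lacking Flp or Cre for leak.

Fifth comes the measurement that answers the question, so I will order its probe today. I will detect Vgat RNA in the spare tdTomato sections. For each mouse, the inhibitory fraction is the number of Vgat-positive red cells divided by all red cells. Subtraction is valid there too, because I am scoring the same cells for both labels.

I have no basis for guessing the size of any discrepancy in this line. Until that staining is scored, my draft will list each genotype's count, spread and number of mice, with no percentage or remainder. I will name populations after their drivers and note that feeding effects obtained through an intersection could involve outside cells.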